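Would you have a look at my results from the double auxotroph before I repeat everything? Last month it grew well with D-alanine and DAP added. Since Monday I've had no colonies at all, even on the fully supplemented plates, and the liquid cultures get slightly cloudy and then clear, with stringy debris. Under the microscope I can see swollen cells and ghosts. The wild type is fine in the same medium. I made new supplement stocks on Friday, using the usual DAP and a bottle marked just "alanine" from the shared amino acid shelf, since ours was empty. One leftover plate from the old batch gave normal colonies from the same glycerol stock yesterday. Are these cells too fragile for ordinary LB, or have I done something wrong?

The likely culprit is the bottle marked "alanine", which is almost certainly L-alanine. That can't replace D-alanine in a strain lacking its racemases, so the cells grow briefly, swell and burst, just as you saw. Normal colonies on the old plate show that your glycerol stock is fine and the strain can manage on ordinary LB.

Borrow or order some clearly labelled D-alanine, make a 50 mg/mL stock in water, and filter-sterilise it. Add it at your previous concentration (usually 50 to 100 micrograms per mL) once the agar has cooled to about 50°C. DL-alanine at twice the concentration will do meanwhile.

Before pouring a full batch, set up two overnight cultures from the glycerol stock in Friday's supplemented medium, adding real D-alanine to one. If only that one grows, you have your answer. The supplier's product number on the shared bottle may tell you even sooner.

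If neither grows, remake the DAP, since that stock was also new on Friday. It dissolves slowly, so check that it is fully in solution before filtering, and use about 50 micrograms per mL.

You only need to repeat work done with Friday's stocks. Restart from the freezer, because anything that survived this week's cultures could be a suppressor.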